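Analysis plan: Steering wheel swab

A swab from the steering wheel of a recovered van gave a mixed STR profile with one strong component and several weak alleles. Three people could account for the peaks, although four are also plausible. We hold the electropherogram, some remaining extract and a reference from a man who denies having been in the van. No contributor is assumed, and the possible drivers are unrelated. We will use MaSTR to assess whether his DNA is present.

The natural first choice is the Simple likelihood ratio (LR), since its "sub-source" label seems to fit our question. However, it multiplies locus results without tracking contributor position, which probably lets a person fit different components at different loci. With one contributor too many, expect it to exceed 1 even for non-contributors.

We will therefore report the Overall LR, despite its "sub-sub-source" label:

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l)

Here N is the contributor number, and LR(i,l) places the man in position i at locus l. Averaging whole-profile products allows him any position, provided he keeps it throughout. Non-contributors should then stay below or near 1.

After confirming both definitions in our version, we will run three and four contributors in duplicate, expecting repeats to agree within about tenfold. We will reamplify the extract and disclose any conclusion that changes.

Evidence on the inflation is limited, so we will also record both LRs for donors and simulated non-contributors against known mixtures, modelled at the true count and one either side.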